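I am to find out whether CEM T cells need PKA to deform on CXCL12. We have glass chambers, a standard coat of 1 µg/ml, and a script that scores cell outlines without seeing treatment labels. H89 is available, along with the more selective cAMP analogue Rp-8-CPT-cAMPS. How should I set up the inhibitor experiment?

Biased scoring is the usual worry with shapes, but the script is blind to treatment.

What gives me pause is that my selective drug competes with a messenger whose level the cell controls. If a stimulus raises that messenger, a drug concentration that suffices at rest can become inadequate just when I need it.

Here the messenger is cAMP. Gi coupling would suggest a fall, yet in CEM cells CXCL12 raises it within seconds, partly through calcium. That is probably why the analogue can fail on our standard coat. H89 competes with ATP and would still block deformation, so I could end up crediting its other targets and wrongly dismissing PKA.

The antagonist can work when stimulation is three- to fourfold weaker, so I will hold it at 200 µM for 30 minutes and titrate the coat downward, including 0.3 µg/ml. Vehicle-treated cells must still respond clearly. I will score roundness at five minutes against each treatment's own unstimulated baseline, since PKA inhibition rounds resting cells. On the full coat I will also test cell-permeant Ht31 (20 µM, one hour) and its inactive control, because it displaces anchored PKA without competing with cAMP. If the analogue affects only resting cells in the standard assay, I will wait for the weaker coats before blaming H89.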